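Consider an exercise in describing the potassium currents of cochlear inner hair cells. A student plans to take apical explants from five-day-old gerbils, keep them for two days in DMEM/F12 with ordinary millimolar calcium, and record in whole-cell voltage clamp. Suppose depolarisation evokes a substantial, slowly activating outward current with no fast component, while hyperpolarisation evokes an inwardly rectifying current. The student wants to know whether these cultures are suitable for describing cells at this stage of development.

A hasty reading would call these cells regressed and condemn a usable culture. The resemblance is real. When apical explants from young post-hearing gerbils are kept in millimolar calcium, their inner hair cells lose fast BK current by about day 5 and retain a large, slow outward current. The immature inward rectifier I_K1 can return as well, although that rests on thinner evidence.

Regression, however, requires a mature state to have been reached. Gerbils begin to hear at around twelve days of age. These explants come from five-day-old animals and are only a week old in total when recorded. Pre-hearing inner hair cells normally lack BK current and express I_K1, so the supposed traces show the expected profile. The work proceeds in the usual way.

1. Note the age at dissection and the time in culture, since together they determine which currents to expect.
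2. Keep the ordinary medium. Lowering calcium is a way of retaining BK current longer in mature cells, and these cells have not yet acquired it.
3. Record in standard solution containing 1.3 mM calcium, applying the usual checks on seal, leak and series resistance.
4. Apply depolarising steps and read the current near −25 mV at 0.7 or 1.0 ms, where BK current would show separately. Measure the slow current later in the step.
5. Apply hyperpolarising steps from −64 mV to measure I_K1.
6. Include acute tissue from seven-day-old animals as the routine reference for current sizes. If a treatment is added later, compare it with untreated cultures of the same age.

The absent fast current and the inward rectifier give no reason to reject the preparation. The student should report them as normal features of pre-hearing cells and continue with the existing medium.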